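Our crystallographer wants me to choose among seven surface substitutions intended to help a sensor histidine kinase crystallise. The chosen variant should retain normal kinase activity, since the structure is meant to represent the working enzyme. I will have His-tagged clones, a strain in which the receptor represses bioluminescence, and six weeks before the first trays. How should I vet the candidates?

The quick route would be to keep whatever turns the light off. But then I would be certifying a component from the success of the whole system, and success may come cheaply. Once an outcome has hit its maximum, it cannot distinguish barely enough from ample. I remember that a poorly colonising Borrelia mutant can reach its parent's numbers in mice lacking adaptive immunity, probably because there is only so high those numbers can go.

My reporter may have the same weakness: a fraction of normal phosphorylation can produce complete repression. I could hand over a crippled variant, and we would interpret its structure as normal. Neither repeated plates nor a good Western would warn me.

So darkness only earns a candidate a place in the autophosphorylation assay. I will purify those candidates, wild type and a control with alanine at the phosphoaccepting histidine. A wild-type time course with [γ-32P]ATP comes first, because late samples could hide a slow enzyme too. Within its linear range, I will measure label by autoradiography and protein by Coomassie staining, in three independent runs. The variant I hand over must have a slope per protein within the spread of my wild-type preparations.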